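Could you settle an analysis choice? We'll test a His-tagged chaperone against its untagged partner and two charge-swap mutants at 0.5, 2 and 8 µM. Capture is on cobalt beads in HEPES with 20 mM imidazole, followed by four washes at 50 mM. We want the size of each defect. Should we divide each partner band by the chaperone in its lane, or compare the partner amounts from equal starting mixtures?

Lane-by-lane correction assumes that the second signal follows only what you want removed. When it behaves otherwise, the correction introduces a trend of its own. On quartz sensors, for instance, energy loss is divided by frequency shift to remove the amount of tethered particles, but the two scale differently, so samples score lower simply for binding more.

Your strongest binder could be penalised too, by a different route. Where imidazole removes some tagged bait, bound prey can increase the share that stays. It isn't known how common this is. Should wild type retain 1.5 times as much chaperone as a mutant, that mutant's relative binding would be inflated 1.5-fold.

Take your second option, since dividing by recovered chaperone may erase part of each defect. Hold chaperone input, bead volume and loading constant. At every dose, subtract what each partner yields without chaperone, then divide mutant by wild type. Graph recovered chaperone separately, and accept it as a loading control only if it matches a chaperone-only sample across repeats.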